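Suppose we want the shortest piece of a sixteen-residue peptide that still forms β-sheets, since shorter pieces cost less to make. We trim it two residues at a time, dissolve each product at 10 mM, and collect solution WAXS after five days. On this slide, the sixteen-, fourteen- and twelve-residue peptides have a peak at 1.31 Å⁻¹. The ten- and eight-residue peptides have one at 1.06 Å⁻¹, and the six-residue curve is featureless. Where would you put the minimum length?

Many of you will say twelve, and you could be four residues too high. Divide 2π by q, and the two spacings are 4.8 and 5.9 Å. That tells us the packing changes below twelve. Whether the sheets disappear is a separate question, because diffraction reports on a whole lattice. Arrange strands obliquely and they may keep their 4.8 Å separation while the reflection vanishes. What remains could be the repeat between stacked sheets, even well under the 8–12 Å you memorized.

So we take every length to the infrared spectrometer, free of trifluoroacetate and in D₂O. We keep the 10 mM concentration, the five days, the acidity and the counterion. We look for a strong, narrow band near 1620 cm⁻¹, then check for fibrils by cryo-electron microscopy and small-angle scattering. The shortest peptide with both band and fibrils sets our minimum.

If the eight-residue peptide passes, we call it a differently packed β-sheet. We only suggest the stacking assignment, since it comes from analogy and would need diffraction from aligned samples to test.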